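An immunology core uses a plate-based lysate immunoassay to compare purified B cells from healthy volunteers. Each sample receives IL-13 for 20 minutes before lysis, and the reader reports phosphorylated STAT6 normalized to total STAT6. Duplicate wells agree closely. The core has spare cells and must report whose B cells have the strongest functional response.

Each well sums phosphorylation from two sources: full-length IL-13Rα1 and a short-tailed isoform whose abundance differs among people. Both add to the signal, but the short form opposes later gene induction. Equal sums can therefore conceal unequal function, and dividing by total STAT6 cannot separate the sources.

It follows that the score must come from further downstream. Using flow cytometry on live B cells, rank volunteers by:

Score = %CD23-positive after 24 hours with IL-13 − %CD23-positive after 24 hours without it.

Treat the lysate value as secondary. Donor evidence remains limited, so plot the two together to check their agreement.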